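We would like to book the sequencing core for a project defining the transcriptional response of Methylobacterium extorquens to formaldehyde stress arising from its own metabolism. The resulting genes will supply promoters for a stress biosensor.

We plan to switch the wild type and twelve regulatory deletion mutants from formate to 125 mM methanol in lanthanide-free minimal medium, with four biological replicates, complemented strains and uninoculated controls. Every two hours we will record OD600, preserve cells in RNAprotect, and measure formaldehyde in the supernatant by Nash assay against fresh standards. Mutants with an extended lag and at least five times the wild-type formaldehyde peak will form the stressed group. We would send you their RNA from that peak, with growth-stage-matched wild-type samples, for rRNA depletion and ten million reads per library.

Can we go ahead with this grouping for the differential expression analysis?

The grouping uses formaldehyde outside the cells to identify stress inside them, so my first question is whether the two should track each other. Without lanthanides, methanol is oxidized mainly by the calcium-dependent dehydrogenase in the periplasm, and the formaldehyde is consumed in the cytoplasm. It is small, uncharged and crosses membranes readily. That does not mean the two pools must rise together, since it is made outside the compartment that consumes it. One deletion might impair clearance and flood the cytoplasm. Another might let more escape while the cytoplasmic enzymes keep the internal level normal. The first mutant could lag from poisoning and the second from wasting carbon, yet both would pass your two criteria. Sequencing them as one group risks giving you promoters that report starvation.

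Telling them apart requires a measurement on the cells themselves. At each time point through the lag, take an extra aliquot without RNAprotect, plate a little for colony counts, and promptly pellet and lyse the rest for a formaldehyde assay. Express the result per cell volume and correct for medium left in the pellet. Treat the wild type identically, since its own pool may rise during the switch.

I would keep the RNA frozen until those results define the groups. Excess internal formaldehyde with falling viability would support stress, while a mutant that is normal on both counts stays out, however high its supernatant reads.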